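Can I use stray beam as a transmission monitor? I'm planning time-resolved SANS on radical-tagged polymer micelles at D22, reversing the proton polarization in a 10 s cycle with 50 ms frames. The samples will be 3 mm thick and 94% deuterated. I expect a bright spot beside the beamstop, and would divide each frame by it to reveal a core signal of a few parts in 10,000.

That bright spot is the thing to worry about. At your timing, D22's crossed-wire detector modulates leaked beam by nearly one part in a thousand, which exceeds your signal. Dividing by the spot would write that oscillation into every Q value.

Adjust the beamstop to minimize leakage. Before trusting any remaining spot, compare its variation with ΔT/T ≈ 0.1ΔP, taking the bulk polarization change ΔP from NMR. Spots can vary tens of times more than this.

Skipping the division is not enough, because the modulation survives cycle averaging and mean subtraction, and probably spreads along the wires into low Q. Record a blank with identical microwave cycling, trigger, frames, geometry and beamstop, and similar statistics. Dilute micelles will do, at the cost of some signal.

With both on one scale, subtract each cycle mean to get Z. Over frames k = 1 to 200, calculate C = (2/200)ΣZ cos(2πk/200), and S likewise with the sine. Assuming a stable detector, take sample minus blank for both coefficients at each Q, and analyse those differences without spot normalization.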